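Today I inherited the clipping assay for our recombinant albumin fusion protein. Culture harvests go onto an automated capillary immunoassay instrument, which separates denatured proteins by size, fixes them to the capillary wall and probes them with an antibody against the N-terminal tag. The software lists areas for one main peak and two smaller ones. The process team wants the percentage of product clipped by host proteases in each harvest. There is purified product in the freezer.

The percent-area column is tempting, but every area in it comes from antibody binding. Using it assumes that a clipped molecule gives as much signal as a whole one, and an intact tag does not guarantee that. Doing away with membrane transfer does not establish it either. The evidence I know for unequal responses is sparse and comes from conventional blots, so I cannot guess the direction or size here.

What I need above all is an antibody-free measurement of these same species. My order of work will be as follows.

1. I will clip purified product with the suspected protease, raising the dose tenfold each time, until I have mixtures containing the harvest's fragments.

2. I will put each mixture on both a Coomassie gel and the instrument, trying central and C-terminal antibodies too. A solid, tagged band with a tiny corresponding peak would mean that we have been overlooking product.

3. I will get peptide coverage for each band and the intact protein by mass spectrometry. Apparent sizes may differ between platforms, so enriched fractions will help me match bands to peaks. A deletion of about six residues can settle any doubtful site.

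4. Keeping both readouts linear, I will calculate relative moles as stain intensity over sequence mass. Peak area over relative moles, adjusted to the same dilution, gives the response r. Uneven dye binding limits its accuracy.

5. I will dilute the mixtures into denatured, product-free harvest to check r and find a detection limit for every fragment. A tall neighboring peak cannot vouch for a flat stretch of baseline.

6. I will turn harvest areas A into 100 × (A/r)/Σ(A/r) and total the clipped forms, once this reproduces the gel composition of a new digest. The result covers only the species tracked.

If the responses match within error, percent area is fine. If a fragment barely registers, I need another antibody or targeted mass spectrometry. Meanwhile, I can tell the team only how each peak varies from harvest to harvest.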